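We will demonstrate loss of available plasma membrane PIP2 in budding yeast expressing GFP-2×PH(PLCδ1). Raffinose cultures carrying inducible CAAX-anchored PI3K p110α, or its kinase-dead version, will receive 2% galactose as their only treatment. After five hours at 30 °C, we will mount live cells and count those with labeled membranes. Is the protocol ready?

The readout relies on a tight binder leaving its target, which raises the question of competition. When two binders share limited sites, the weaker may barely register. That is probably why neomycin fails to dislodge this probe at normal PIP2 levels.

That problem requires a treatment that works by occupying the lipid. Yours converts it to PIP3, and the CAAX-anchored enzyme depletes it severely enough to strip labeling unaided. Straightforward imaging is appropriate, so proceed as drafted.

1. Induce both strains side by side for five hours.
2. Score over 100 cells per strain in each of three experiments.
3. Compare the percentages labeled, expecting a much lower value with active enzyme.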